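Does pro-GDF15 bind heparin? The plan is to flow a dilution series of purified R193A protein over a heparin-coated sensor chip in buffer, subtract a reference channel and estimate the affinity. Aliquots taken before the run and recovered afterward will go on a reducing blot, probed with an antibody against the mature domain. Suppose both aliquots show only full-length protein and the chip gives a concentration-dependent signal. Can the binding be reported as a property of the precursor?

Yes, and the reason follows from where the signal comes from. A sensor responds to whatever binds from the solution passing over it, so assigning the response depends on knowing which forms that solution contains.

That becomes difficult when cells supply the protein during an experiment and its form is inferred from the plasmid. R193A lowers mature GDF15 and raises precursor in the medium of SW480, HCT116 and LoVo, but Caco-2 expressing it still gives a mature-sized band. In an unchecked host, the mutation alone would not justify crediting the precursor.

Here the tested material itself is examined. The antibody can see both forms, and the first aliquot contains no detectable mature protein. The second shows that the protein stayed intact through the measurement, and there are no cells on the chip to secrete anything new. With precursor as the only detectable form going in and coming out, the response belongs to it.

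Subtract the reference channel, fit the dilution series as usual and report the result as pro-GDF15 R193A binding.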